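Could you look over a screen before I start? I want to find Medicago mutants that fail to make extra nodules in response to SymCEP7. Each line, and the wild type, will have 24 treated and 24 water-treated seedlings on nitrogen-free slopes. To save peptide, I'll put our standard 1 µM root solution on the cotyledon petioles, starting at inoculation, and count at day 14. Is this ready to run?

Many people would worry that the lines differ in baseline nodulation, but giving each its own water control takes care of that. What catches my eye is that the saving moves the application site while leaving the strength alone. When delivery is inefficient, a standard dose is mostly an allowance for waste. Deliver it efficiently and you may land on quite another part of the response curve.

In roots, little SymCEP7 gets past the endodermis towards its receptor in the shoot. Petiole drops face no endodermal crossing in the root, and probably for that reason work at far lower concentrations. With your solution even the wild type will fail to make extra nodules, so normal lines would meet your definition of a mutant.

Change the dose to 10 nM before screening. Petiole treatment promotes nodulation between 10 pM and 10 nM, shows no effect at 100 nM, and reduces and delays it at 1 µM, although the reason for that inhibition is unknown. Check the window under your conditions by giving the wild type tenfold dilutions from 1 µM to 1 pM, and include cra2 as a known nonresponder. Use 10 µl, restored to that volume each day for five days. Your timing is fine, as shoots don't require the two days of pretreatment that roots do. Starting a day late appears to lose the response, however, so keep batches small enough to dose every plant by the time it is inoculated.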